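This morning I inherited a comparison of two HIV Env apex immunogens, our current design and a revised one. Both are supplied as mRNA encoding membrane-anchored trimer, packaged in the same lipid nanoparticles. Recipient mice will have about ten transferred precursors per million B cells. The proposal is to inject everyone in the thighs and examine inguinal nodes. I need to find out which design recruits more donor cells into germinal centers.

I should keep the intramuscular route for both groups and run the comparison as proposed. A shared route would worry me if one arm were soluble apex trimer in Sigma adjuvant. That preparation can barely prime rare cells from muscle while working intraperitoneally, so it would need an abdominal injection and a spleen readout. Here, though, both arms are mRNA-LNP, which primes well from muscle. Nobody is receiving adjuvanted protein, and extra intraperitoneal groups would spend mice without helping me choose a design.

I will confirm the splenic precursor frequency in spare recipients and immunize 24 hours after transfer. Each mouse gets 10 μg in 100 μL total, divided between the thighs within our approved limits. I will collect inguinal nodes on day 13, with another cohort on day 42 for persistence. My endpoint is the donor percentage among germinal center B cells, with antigen and epitope-knockout probes confirming specificity. With carrier, dose, route, and tissue held constant, I can reasonably attribute a reproducible difference to the constructs.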